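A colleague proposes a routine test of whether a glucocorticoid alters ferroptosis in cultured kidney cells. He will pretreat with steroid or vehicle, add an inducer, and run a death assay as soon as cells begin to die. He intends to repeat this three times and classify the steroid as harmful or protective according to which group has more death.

The vehicle control and independent repeats are sound, but the plan needs a late reading. It assumes that whichever group leads at the onset of death will stay ahead. With dexamethasone and erastin, that assumption fails in a human proximal tubular cell line, where pretreatment gives more death than vehicle at 16 h and less at 24 h. Repeating the early measurement would never reveal the protection. Such a reversal has not been established for other steroids, inducers or models, so he should test for it in his own.

He should hold pretreatment constant and seed two sets of wells from each plating. One is read as killing starts, and the other once vehicle-pretreated cells are dying extensively. Both need inducer-free controls, and separate rescues with ferrostatin-1 and deferoxamine should confirm ferroptosis.

Opposite directions should be written up individually. Without a flip, he should sample once more, sooner if he found only protection and otherwise later, and confine his claim to that span. I recommend proceeding once the late set is added.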